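**Automated pollen counts**

A hasty look at dark patches in a virus-treated bacterial culture suggests healthy biofilm. Yet mutants unable to make the biofilm's glue can form clumps too, and software that counts every patch hides their defect. Whenever appearance is the only test, unrelated objects pad the result.

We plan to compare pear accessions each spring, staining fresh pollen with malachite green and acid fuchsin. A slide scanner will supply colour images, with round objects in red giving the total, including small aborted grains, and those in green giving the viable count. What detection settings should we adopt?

Our green spots are as untested as those dark patches. Viable pollen of some grapevines bears fuchsin-stained blobs, probably extruded cytoplasm, that register in green but not red. Should pear have them, affected accessions could look more fertile than they are. The bacterial clumps call for an upper size limit, but these small blobs call for a lower one.

1. Inspect every accession for blobs, and measure them alongside aborted and viable grains.
2. Set the red minimum area below the smallest aborted grains.
3. Set the green minimum separately, just below the viable grains of the smallest-grained accession.
4. Compare automatic and manual percentages within each accession. Count by hand wherever blobs are as large as viable grains.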